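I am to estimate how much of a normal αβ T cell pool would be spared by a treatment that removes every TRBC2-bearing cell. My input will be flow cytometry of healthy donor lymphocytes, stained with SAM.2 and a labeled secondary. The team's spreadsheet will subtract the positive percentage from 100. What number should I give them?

Every TRBC2+ cell I miss will count as spared. Stained indirectly, SAM.2 finds fewer than JX1.1, and normalizing to single positives leaves bias. Labs' results differ, so I'll compare both on several healthy donors, co-staining for TRBC1 and requiring two distinct clusters with few double negatives or double positives. Inferring TRBC2 from TRBC1-negative cells is only my backup, for healthy cells with two clean peaks; in patients it can mislead. I'll enter the validated dual stain's TRBC2+ percentage of all αβ T cells, keeping double negatives in the denominator.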